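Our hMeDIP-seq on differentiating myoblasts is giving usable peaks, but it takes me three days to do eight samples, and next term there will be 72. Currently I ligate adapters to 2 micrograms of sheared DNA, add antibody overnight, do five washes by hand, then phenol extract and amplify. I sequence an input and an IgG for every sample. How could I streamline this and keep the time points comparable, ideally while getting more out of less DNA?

I'd barcode first, then pool samples for the immunoprecipitation. Samples in one tube share the same capture and washes, so 72 samples become six reactions with better comparability.

- Ligate indexed, unmethylated adapters to 200 ng of evenly sheared DNA, then pool equal amounts in twelves. Don't amplify beforehand, since PCR erases 5hmC.
- Keep each replicate's full time course in one pool, and add a common reference DNA to every pool to reveal batch effects.
- Denature at 95°C for 10 minutes and chill on ice, if you don't already. In duplex DNA, an antibody may miss 5hmC opposite an unmodified CpG. Replication creates that pairing, so this could skew comparisons between dividing and differentiated cells.
- Bind overnight at your current antibody to DNA ratio, using one antibody lot.
- Keep the five washes, but use magnetic beads and a multichannel pipette. Replace phenol with proteinase K and SPRI cleanup, then choose the minimum PCR cycles by qPCR.
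- Run one IgG per pool and sequence it, since nonspecific capture of short repeats gives false peaks. Save 5% of each pool as input and sequence it shallowly to correct for barcode representation.

Add hydroxymethylated and unmodified spike-ins before ligation to check specificity. Normalise using each barcode's share of IP relative to input, because scaling everything to equal depth can hide global changes during differentiation.

Before term, test two existing samples at 500, 200 and 100 ng, comparing peaks and duplicate rates with your current data. If complexity suffers, stay at the higher input or move the whole series to hMe-Seal, which works with tens of nanograms.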